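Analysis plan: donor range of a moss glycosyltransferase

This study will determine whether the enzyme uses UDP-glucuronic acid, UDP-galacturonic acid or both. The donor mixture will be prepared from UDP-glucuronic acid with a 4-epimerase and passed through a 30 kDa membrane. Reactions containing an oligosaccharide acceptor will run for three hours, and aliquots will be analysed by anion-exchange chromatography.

Acceptance is conventionally scored from donor depletion, but this overcounts substrates if epimerase survives filtration and converts one donor into the other as it is used. Our primary outcome will therefore be identified product formed without detectable epimerase activity.

Because the frequency of carryover is unknown, every filtrate will be challenged with fresh UDP-glucuronic acid for three hours without transferase. Movement of the ratio back towards equilibrium will disqualify the batch until it has been treated by another method, checked for donor integrity and retested. The transferase preparation will also be checked for epimerase activity.

Products will be identified at 2, 10, 30 and 180 minutes. Loss of both donors with a single product will be treated as suspected interconversion once coelution is excluded. Each donor will also be assayed alone, using untreated UDP-glucuronic acid and purified UDP-galacturonic acid. Donor loss must match product and UDP formation after correction for a transferase-free control.

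If product forms but interconversion cannot be excluded, we will report acceptance of at least one donor and calculate no relative specificity constants.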